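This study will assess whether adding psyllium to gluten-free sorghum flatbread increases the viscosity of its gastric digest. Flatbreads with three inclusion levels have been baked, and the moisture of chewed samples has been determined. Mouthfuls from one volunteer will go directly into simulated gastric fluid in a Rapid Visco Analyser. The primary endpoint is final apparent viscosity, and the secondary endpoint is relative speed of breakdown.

Ordinarily such samples would be stirred in the plain cup, where a cohesive mouthful can ride around on the paddle instead of dispersing. We will therefore retain the standard paddle and mount three vertical plastic baffles (1 × 1 × 50 mm) at 120° intervals, leaving about 1 mm for the bolus to break in. This arrangement is unverified for psyllium flatbread, so a pilot will check rotation, attachment in warm acid and visible breakup before settings are locked.

After three discarded mouthfuls, boluses supplying 3.1 g of dry matter will be brought to 25% solids with water and mixed 1:1 with gastric fluid containing pepsin, reaching pH 3. Randomised triplicates will be logged each second for two hours at 120 rpm and 37 °C.

The primary analysis will compare final baselines within this modified geometry. The secondary analysis will use the time of the last brief spike as a qualitative indicator, since spikes probably reflect trapped fragments. Traces will stay unfiltered, and same-day wet sieving of bicarbonate-neutralised digests will check breakdown.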